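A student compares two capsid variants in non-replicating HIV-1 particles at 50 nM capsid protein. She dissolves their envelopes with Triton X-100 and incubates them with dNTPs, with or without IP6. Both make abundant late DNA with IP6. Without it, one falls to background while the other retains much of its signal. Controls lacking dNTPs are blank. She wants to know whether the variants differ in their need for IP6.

**When can opening the particles hide an IP6 requirement?**

Limited evidence suggests this happens with melittin below about 2.5 µg/mL at this input, possibly because residual membrane shelters the core. Titrating melittin with and without IP6 checks for it.

**Does that concern apply here?**

No. Detergent dissolved the envelopes, so there is no melittin dose to adjust.

**How should she analyse her results?**

She should divide each variant's late copies with IP6 by those without, reporting a lower bound where the denominator is background. The variant that retains its signal needs IP6 less under these conditions.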